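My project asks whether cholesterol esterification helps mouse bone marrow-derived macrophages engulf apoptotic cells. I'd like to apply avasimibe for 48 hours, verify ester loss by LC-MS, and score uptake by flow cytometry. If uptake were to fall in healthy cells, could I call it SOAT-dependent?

Not on that evidence alone. In activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase (GCS), so find out whether your macrophages respond similarly.

At your dose and duration, measure plasma membrane hexosylceramide and ceramide along with esters. Divide the hexosylceramide/ceramide ratio by its matched vehicle value to remove differences in membrane recovery, and look at each lipid individually.

If hexosylceramide falls, even without extra ceramide, compare uptake under vehicle, avasimibe, eliglustat and pactimibe. Use pactimibe, another SOAT inhibitor, at a non-toxic dose giving equivalent ester loss. A defect reproduced only by the selective GCS inhibitor eliglustat favours GCS. One reproduced only by pactimibe, with sphingolipids steady, favours SOAT. If both reproduce it, both enzymes may contribute.

If only ceramide rises, test SOAT genetically and assay GCS before considering other routes, since galactosylceramide can hide a glucosylceramide loss.

If both lipids and GCS activity are unchanged, this confound is unlikely, and you should proceed with your uptake experiment as designed.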